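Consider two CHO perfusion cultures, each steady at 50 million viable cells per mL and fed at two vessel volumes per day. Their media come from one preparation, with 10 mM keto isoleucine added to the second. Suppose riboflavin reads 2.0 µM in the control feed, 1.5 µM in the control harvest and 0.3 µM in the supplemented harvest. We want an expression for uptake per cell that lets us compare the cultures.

Follow the vitamin from the mixing tank to the harvest.

1. Both media begin at concentration C0. An amount Δ disappears during preparation and holding, so the vessel receives Cin = C0 − Δ. Keto isoleucine can make Δ large even in fresh medium, perhaps over half of C0 at this dose. This does not extend to every vitamin, since thiamine forms adducts with hardly any change in concentration.

2. Per unit of vessel volume, riboflavin enters at D × Cin and leaves at D × Cout, where D is the perfusion rate. Cells at viable density Xv take up q × Xv, and chemistry removes it at rate L.

3. At steady state these terms balance, giving q = [D × (Cin − Cout) − L]/Xv.

4. Substituting the control's inlet adds an error of D × (control Cin − true Cin)/Xv. All the extra loss in the bag is thereby assigned to cells.

5. Take L as zero for illustration. With Xv at 50 billion cells per liter, control uptake is 20 nmol per billion cells per day. Borrowing its inlet gives the supplemented culture 68. If that culture's inlet were actually 0.8 µM, its uptake would also be 20. The three readings in hand cannot distinguish these cases.

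6. We must therefore measure the supplemented feed, both fresh and throughout its use, with a labeled internal standard to exclude ion suppression. No standard factor can replace this measurement, because the loss is only roughly known and its rate and mechanism are unsettled.

7. Estimate L from each medium incubated without cells under vessel conditions, at a riboflavin level near the vessel's, and evaluate step 3 separately for each culture.

Correct arithmetic still leaves the cells with unequal supplies if the inlets differ. In that case, restore riboflavin, confirm it by assay, and see whether the response changes before assigning it to keto isoleucine itself.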